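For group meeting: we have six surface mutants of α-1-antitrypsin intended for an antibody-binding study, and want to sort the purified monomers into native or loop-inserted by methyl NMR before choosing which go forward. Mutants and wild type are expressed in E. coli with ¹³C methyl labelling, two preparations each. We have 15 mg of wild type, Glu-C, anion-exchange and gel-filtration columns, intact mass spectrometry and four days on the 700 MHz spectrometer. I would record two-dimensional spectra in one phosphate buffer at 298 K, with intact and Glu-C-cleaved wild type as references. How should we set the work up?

Our main question is whether cleaved wild type can stand in for whatever loop-inserted form a mutant adopts. An intact, inserted monomer would most likely be latent, and latent and cleaved protein differ around strand 1C and the remains of the loop. Both, though, have the extra strand in sheet A and the repacked core that goes with it, which should move many methyl peaks in similar ways. We can be fairly confident that a latent mutant would look much more cleaved than native. Making a latent reference by prolonged heating would lose much of our wild type to polymers, for a distinction our decision doesn't need.

Could the mutations themselves fool us? Surface substitutions should mostly shift nearby peaks, whereas insertion changes the pattern across the molecule. A mixture should give two sets of peaks, although we might miss a few percent of one form. Polymers could be too broad to notice, but gel filtration removes them. Glu-C could cut incompletely or at extra sites, but the exposed loop is by far its easiest target, and intact mass will identify the product.

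Material and time look comfortable. At about 45 kDa, a 500 µL sample at 100 µM takes a little over 2 mg, so 15 mg covers both references with purification losses. Twelve mutant samples and four reference samples at two or three hours each would use about half our booking.

So we go ahead as proposed, cleaving about 7 mg of wild type, repurifying it and confirming its mass as usual. We record the references first, then both preparations of each mutant in the same buffer at 298 K, and take forward those that show the native pattern in both.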